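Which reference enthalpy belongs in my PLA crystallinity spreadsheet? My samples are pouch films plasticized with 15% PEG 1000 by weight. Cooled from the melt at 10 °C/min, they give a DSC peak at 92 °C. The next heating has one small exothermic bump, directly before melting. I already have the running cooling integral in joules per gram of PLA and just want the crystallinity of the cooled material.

Most people would reach for the α′ value, about 80 J/g at 92 °C, because of the low peak and the bump. That probably overshoots crystallinity by around 30% here. PEG lowers the temperature at which α develops, and the bump only shows that some α′ existed by then. It can build up during heating without any peak.

For cooling, use the α expression, 45.7 + 0.74T − 0.0011T², about 104 J/g at 92 °C. Divide your integral by it at each temperature and quote the highest ratio. Other PLA grades may differ, so declare the assumption or check by diffraction before reheating.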